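Counting all the holes that cells digest in a gelatin film, you might conclude that a mutation matters only modestly. But holes far from cells, probably made by released enzyme, can change much more than those underneath.

Whole-cell assays mislead similarly about the regulator DLC1. It suppresses the signal Rho at the cell's base, but activity elsewhere keeps the total up. Each total drowns its most responsive part.

Exercise.

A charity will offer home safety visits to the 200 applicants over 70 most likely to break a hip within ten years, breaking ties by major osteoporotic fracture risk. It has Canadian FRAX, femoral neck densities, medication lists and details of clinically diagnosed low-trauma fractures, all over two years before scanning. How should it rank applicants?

Solution. Find where distinct things are pooled, since the one that differs most will be understated. FRAX pools all previous fractures into "yes", much like the total hole count. Applicants with several fractures correspond to the distant holes. Their hip risk comes out too low even with density entered, so visits could go to people in less danger.

Separate the histories, and use the empirically determined factors. Count fractures, ignoring skull, neck, hands, ankles and feet. For two or more, multiply hip probability by 1.7. A lone hip or vertebral fracture leaves hip probability unchanged. For the tiebreak, multiply major fracture probability once by 1.3 after multiple fractures or a clinical vertebral fracture. Rank on these corrected values.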